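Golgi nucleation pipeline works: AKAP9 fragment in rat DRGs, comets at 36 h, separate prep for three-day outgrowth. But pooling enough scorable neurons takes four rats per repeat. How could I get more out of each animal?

I'd start with the three-day assay, because prolonged fragment expression tends to kill these neurons and may leave only weak expressers to score. If positive cells dwindle faster than controls after 24 hours, keep the fragment for comets and use fluorescently marked AKAP9 CRISPR for outgrowth, delivered before plating. Include a non-targeting guide, and check depletion at 48 hours and survival at day three. Count axonless neurons too, since knockout can block initiation.

Then run both assays from one prep and plate smaller areas, since many neurons land where you never image them.

1. Take ganglia from all spinal levels, around 40 to 50 per rat, unless you need lumbar identity. Keep them cold and trim the roots closely.
2. Protect the yield with gentle, staged trituration, BSA-coated tips and a single cleanup spin.
3. If you nucleofect, use a small format, such as 20 µl strips with roughly 50,000 to 100,000 cells. Ten minutes of recovery in warm, low-calcium medium can improve survival.
4. Split each prep between comet and outgrowth transfections. Plate 20 to 30 µl spots or use silicone inserts on laminin, topping up after one to two hours, and keep outgrowth cultures sparse enough to trace.
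5. Map positive cells with a low-magnification tile scan, then revisit them for comets. Tile the entire outgrowth spot too.

On the next prep, count neurons after dissociation, after attachment and at scoring, and work on the biggest drop. If transfection is the bottleneck, lentivirus is gentler, though slower expression means revalidating your 36-hour point. If you keep the fragment for outgrowth, less DNA or fixing at 48 hours might help, but confirm displacement and survival.

Once one rat supplies both conditions, stop pooling. Each animal then becomes its own paired replicate, so you can accept fewer neurons per repeat.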